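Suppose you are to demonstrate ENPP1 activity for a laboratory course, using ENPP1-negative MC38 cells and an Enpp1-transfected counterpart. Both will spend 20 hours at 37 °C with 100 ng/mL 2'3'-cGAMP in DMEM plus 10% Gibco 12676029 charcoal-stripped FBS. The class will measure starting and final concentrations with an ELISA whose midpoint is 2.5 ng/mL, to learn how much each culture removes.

Most people would begin by barely diluting the samples, expecting serum to have destroyed most of the cGAMP.

1. What dilution is the better first choice?

Use 100 divided by 2.5, or 1:40, for the negative cells. In this serum their cGAMP is still near the input the next day. The transfected cells break it down, so their samples need smaller dilutions as well.

2. How do you tell whether your bottle of serum is suitable?

Repeat the incubation in replicate without cells or inhibitor, both with and without serum. The bottle is suitable if neither concentration decreases beyond replicate scatter. A decrease with serum alone calls for a new lot, and a decrease in both calls for checking technique and the ELISA. The test cannot tell you whether stripping is what makes a lot suitable.

3. Should you add an ENPP1 inhibitor to be safe?

No. It would make the transfected cells resemble the negative ones and spoil the demonstration. With a suitable lot, keep the serum and leave the inhibitor out.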